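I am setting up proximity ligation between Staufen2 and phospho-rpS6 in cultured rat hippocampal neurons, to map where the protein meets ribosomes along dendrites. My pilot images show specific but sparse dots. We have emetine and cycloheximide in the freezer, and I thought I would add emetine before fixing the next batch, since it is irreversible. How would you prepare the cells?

These dots require the regulator to remain near the ribosome, and stalling ribosomes does not ensure that. Emetine or prolonged, strong cycloheximide can reduce signal while inducing eIF2α phosphorylation, a marker of initiation arrest. Start with 100 µg/ml cycloheximide for 15 minutes at 37 °C, then fix immediately. Keep it only if dots, after subtracting knockdown background, roughly match vehicle and blots show unchanged phosphorylated over total eIF2α. Otherwise use less drug, less time or none. This guidance comes from one protein, so those checks matter in neurons.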